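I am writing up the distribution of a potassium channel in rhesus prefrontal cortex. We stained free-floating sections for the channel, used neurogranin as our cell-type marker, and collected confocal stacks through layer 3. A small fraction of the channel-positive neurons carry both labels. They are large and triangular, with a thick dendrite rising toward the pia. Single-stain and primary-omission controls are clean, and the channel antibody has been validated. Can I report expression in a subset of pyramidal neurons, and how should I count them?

Yes, you can read this overlap in the ordinary way. The time to hesitate over a small group of large double-labeled cells is when their identity rests on SMI-32. In macaque cortex, that neurofilament antibody also stains the dendrites of some big multipolar neurons, probably interneurons, which could supply all the overlap for a protein that pyramidal cells lack. Even a tentative pyramidal label then has to wait for tracing and an independent principal-cell marker.

You identified your cells with neurogranin, so SMI-32 played no part in selecting them. Neurogranin is the marker one would turn to in that doubtful case, and the shapes you describe agree with it. You need no further identity stain.

Sample fields systematically across layer 3, and confirm in single optical sections that both signals belong to the same soma. Divide the number of double-labeled somata by the number of neurogranin-positive somata, keeping each animal separate. Report that as the fraction of sampled pyramidal neurons with detectable channel.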